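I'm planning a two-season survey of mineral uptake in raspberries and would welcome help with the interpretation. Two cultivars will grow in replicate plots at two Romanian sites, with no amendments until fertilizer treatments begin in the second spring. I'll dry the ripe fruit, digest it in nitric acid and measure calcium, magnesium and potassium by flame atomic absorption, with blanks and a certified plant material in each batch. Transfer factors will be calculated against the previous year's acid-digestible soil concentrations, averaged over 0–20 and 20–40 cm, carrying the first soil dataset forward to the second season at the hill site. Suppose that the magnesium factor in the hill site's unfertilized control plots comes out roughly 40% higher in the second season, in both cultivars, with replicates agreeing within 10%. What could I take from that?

If I imagine this result misleading me despite good blanks and reference recoveries, I first suspect the soil value carried forward, since nothing checks it. But to explain away the rise, acid-digestible magnesium would have to increase by 40% in unfertilized ground. The top 40 cm typically holds, very roughly, ten or more tonnes per hectare, while crops and leaching move tens of kilograms a year. Barring major erosion or deposition, that drift is implausible. Exchangeable magnesium can change faster, but it isn't the denominator.

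Next I look at what happens before digestion, because the certified material bypasses picking and fruit drying. Residual water alone would have to make up nearly 30% of the first season's supposedly dry samples, which is unlikely if they were dried to constant mass. Differences in ripeness or seed content could contribute, but consistent picking and whole-fruit grinding should keep handling effects well below 40%. I would also compare calcium and potassium, since a shared dry-mass effect would tend to move all three together.

I would therefore take the rise as real. With the denominator fixed, it means that fruit from those plots contained about 40% more magnesium per unit dry mass in the second season, and fresh soil measurements would almost certainly give much the same factor. Agreement between cultivars points to a shared influence, such as weather, plant maturity or crop load, though two seasons cannot separate these. I would report fruit concentrations alongside the factors, note the reused soil data, and use dry yield to establish whether more magnesium entered the crop overall.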